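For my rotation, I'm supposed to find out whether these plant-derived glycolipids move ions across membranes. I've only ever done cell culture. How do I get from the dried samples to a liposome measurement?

I'd start with the HPTS assay, in which a pH-sensitive dye trapped inside liposomes reports ion movement. You'll need a fluorimeter, an extruder and about two days, ideally with someone demonstrating the extrusion.

Dissolve 1 to 2 mg of each glycolipid in DMSO at 5 mM, or 5 mg/mL for mixtures. Aqueous stocks may work too, but results with them are mixed for other amphiphiles, so if you use one, recheck any negatives from DMSO.

Dry 10 mg of POPC from chloroform in a glass flask in the hood, then leave it under vacuum overnight. Hydrate with 1 mL of 1 mM HPTS in 100 mM NaCl, 10 mM HEPES, pH 7.0. Freeze and thaw five times, extrude 21 times through a 100 nm membrane, and remove outside dye on Sephadex G-25 using dye-free buffer. Refrigerate and use within a few days.

Dilute to 0.1 mM lipid in a stirred cuvette and record emission at 510 nm, exciting at 405 and 460 nm. Add NaOH to 5 mM, then glycolipid at 1 to 50 µM. Follow the 460/405 ratio for five minutes and finish with Triton X-100 to define 100%. Run DMSO and gramicidin as negative and positive controls.

A faster rise than with DMSO suggests transport, but glycolipids can also act as detergents. Check hits for carboxyfluorescein leakage, because release at the same doses indicates large pores or membrane damage.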